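What do an idle photocatalyst and a stalled bacterial culture have in common?

Some charged dyes must gather into particles before they can produce hydrogen in light. Ascorbate is added in bulk to supply electrons, but it can disperse those particles, probably by ousting the partner ions that hold them together.

Bacteria in mildly acidic broth may tolerate a strong phosphate buffer, yet become far more sensitive to organic acids in its presence, possibly because of ionic strength. In each case, something added generously for support changes the process under study.

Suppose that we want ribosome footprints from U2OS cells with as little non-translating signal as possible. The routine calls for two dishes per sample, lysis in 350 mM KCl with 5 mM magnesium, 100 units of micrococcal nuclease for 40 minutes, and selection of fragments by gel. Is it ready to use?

Look for the concentrated ingredient that is never varied, since minor effects multiply with abundance.

| Case | Ingredient | Intended job | Process altered |
|---|---|---|---|
| Dye | Ascorbate | Donating electrons | Aggregation |
| Broth | Phosphate | Holding pH | Response to acids |
| Profiling | KCl | Stripping loose complexes | Probably digestion |

The match suggests where to look, but the direction has to be learned. Footprints from 3′UTRs resist salt and are more vulnerable to nuclease than coding footprints. Their share can therefore be higher at 350 mM than at 100 mM, probably because salt slows the enzyme. This routine could enrich the signal it is meant to remove, which might then be read as translation.

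The effect isn't found everywhere, so test before committing samples. Regard salt and dose as a single choice. Split a lysate between 100 and 350 mM KCl, and at each compare the routine digestion with 600 units for 2.5 hours. Calculate 3′UTR reads over all mRNA reads, and choose a condition giving a low share with intact monosomes.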